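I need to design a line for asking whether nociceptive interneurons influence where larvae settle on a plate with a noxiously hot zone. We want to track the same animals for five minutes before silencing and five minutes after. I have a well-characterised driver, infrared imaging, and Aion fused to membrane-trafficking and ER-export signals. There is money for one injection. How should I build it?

With only one attempt, I'm tempted to maximise output, but this protein already has help getting to the surface. Better delivery lowers the useful dose, and overshooting can compromise the untreated condition. Larvae with blunted nociception might linger in the heat during the first five minutes, so silencing would seem to change little and I could wrongly exclude these neurons.

Enhanced Aion needs less expression than its parent. For unknown reasons, 20×UAS impairs baseline nociception in these cells, while 5×UAS is enough to silence them. I'll spend the injection on pUAST-attB at attP2, with no translational booster. Since the effect on heat avoidance needs measuring, I'll first check that dark-reared, retinal-fed larvae distribute themselves like parental and no-retinal controls.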